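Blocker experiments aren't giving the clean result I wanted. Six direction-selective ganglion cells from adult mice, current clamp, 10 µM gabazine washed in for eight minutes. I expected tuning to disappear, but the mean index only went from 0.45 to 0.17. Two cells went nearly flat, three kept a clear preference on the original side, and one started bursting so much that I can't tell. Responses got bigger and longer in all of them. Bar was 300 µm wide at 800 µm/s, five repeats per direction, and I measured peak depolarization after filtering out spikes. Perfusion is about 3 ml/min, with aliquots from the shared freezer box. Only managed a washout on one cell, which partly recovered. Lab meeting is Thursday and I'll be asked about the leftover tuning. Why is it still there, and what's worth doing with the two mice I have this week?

The leftover tuning may well be real, since some direction-selective cells retain a preference without GABA-A inhibition. Your larger, longer responses show the drug is working, though not that the block is complete.

- My first bet is excitatory or dendritic asymmetry. Cells with lopsided arbors, such as Hb9 cells, can stay tuned, especially at slower speeds. Untuned excitatory inputs could also peak together in one direction if their kinetics, receptive field size, orientation or surround vary across the arbor, though how common this is remains unknown. An off-center stimulus can also contribute.
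- Incomplete block comes next. Your dose and timing normally suffice, but shared aliquots are an unknown, so make fresh stock.
- Noise inflates the index with only five repeats, although it wouldn't favor the original side.

Before Thursday, shuffle direction labels to get each cell's chance index, and reanalyze using response area as well, because peaks can saturate and understate tuning. Show all six cells individually, flagging the bursting one as unmeasurable.

Use the first mouse for voltage clamp with cesium and QX-314, recording near 0 and −60 mV before and during gabazine. Surviving inhibitory current at 0 mV suggests incomplete block or glycinergic input, so try 20 µM, then 1 µM strychnine. If inhibition disappears but peak excitation stays tuned, that's your likely explanation. Tracing its source is a later project, mapping individual inputs in space and time with glutamate imaging, since the ganglion cell's own noise map can hide their spatial differences.

With the second, repeat current clamp with centered bars, ten shuffled repeats, and speeds of 800 and about 2,000 µm/s. Fill the cells to compare arbor direction with residual preference, and allow 30 minutes for washout.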